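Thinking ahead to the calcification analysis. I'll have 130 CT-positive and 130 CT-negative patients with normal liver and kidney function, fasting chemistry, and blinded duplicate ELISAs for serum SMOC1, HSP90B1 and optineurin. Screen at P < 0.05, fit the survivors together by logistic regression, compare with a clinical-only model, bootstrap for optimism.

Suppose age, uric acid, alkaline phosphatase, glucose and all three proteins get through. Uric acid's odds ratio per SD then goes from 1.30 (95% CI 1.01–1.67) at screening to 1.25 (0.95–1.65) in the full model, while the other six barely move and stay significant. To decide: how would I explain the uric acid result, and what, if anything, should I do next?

Logistic regression relies on enough outcomes per predictor and on predictors carrying distinguishable information. With 130 patients in each group and seven predictors, the first condition is reasonably met. The second deserves a look, because uric acid can track glucose and age, and the proteins might track one another. Strong collinearity, however, would substantially inflate standard errors and usually disturb other coefficients. The intervals imply that uric acid's standard error rises only from about 0.13 to 0.14, while the other six estimates barely move. Serious instability is therefore unlikely.

The more relevant risk is overreading the loss of significance. The log odds ratio falls from 0.26 to 0.22, and P moves from roughly 0.04 to 0.11. A result that only just passed screening needs very little attenuation or lost precision to cross back, and ordinary adjustment readily supplies both.

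Uric acid thus shows a modest, borderline association that is slightly smaller and less precise after adjustment, compatible with a little overlap with the other predictors. An independent association is neither established nor excluded, since the interval runs from 5% lower to 65% higher odds per SD. No special mechanism or remedial analysis is needed. Report both estimates, retain uric acid in the planned model and its clinical-only comparator, and proceed with the bootstrap, repeating the screening within each resample so that the optimism estimate includes selection.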